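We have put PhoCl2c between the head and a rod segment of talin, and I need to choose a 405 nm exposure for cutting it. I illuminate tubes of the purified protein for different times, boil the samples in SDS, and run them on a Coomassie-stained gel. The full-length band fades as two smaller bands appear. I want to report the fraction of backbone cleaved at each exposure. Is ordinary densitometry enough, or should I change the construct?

Keep the construct and use densitometry. PhoCl2c becomes a concern when an experiment needs a loaded protein to come apart quickly in a living cell. Tension cannot be trusted to deliver that release, and AsLOV2-Zdk2 with V416L is the better starting point there. Your samples are boiled in SDS, which separates any cleaved pieces that were still associated. The gel therefore reports backbone cleavage, exactly the quantity you want.

Load equal amounts, include an unilluminated sample handled identically, and stay within the linear range of the stain. Subtract the local background from each band. Calculate the fraction cleaved by light as 1 − (full-length intensity after exposure / full-length intensity without exposure).

Confirm that the products have the expected sizes and grow as the parent band fades. Smearing or material stuck in the wells would suggest damage that inflates your estimate. Repeat the series with independent samples, plot the fraction against exposure, and choose the shortest exposure that reaches the plateau. Report it as cleavage, along with the light intensity.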